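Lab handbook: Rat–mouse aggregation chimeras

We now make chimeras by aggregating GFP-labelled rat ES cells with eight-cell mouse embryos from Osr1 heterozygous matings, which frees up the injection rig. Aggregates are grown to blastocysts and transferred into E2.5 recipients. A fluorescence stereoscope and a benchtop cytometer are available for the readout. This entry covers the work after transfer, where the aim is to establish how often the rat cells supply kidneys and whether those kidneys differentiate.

The usual approach is to let the pregnancy run until the anatomy is clear and then look for green kidneys. That can lose every success. Rescue takes around 30–40% rat contribution, measured in tail, and embryos so rich in rat cells are not expected to outlive E14.5. Aggregation gives no reason to expect otherwise.

1. Harvest on the eleventh day after transfer, at E13.5. This step matters most, because even E14.5 is at the edge of survival.
2. Log whether each embryo is alive, its host genotype and its number of kidneys. Include non-nulls, whose occasional missing kidneys make anatomy an unsafe guide to genotype.
3. Run dissociated tail through the cytometer and record percent GFP. Tail reflects rat colonisation of the kidney, while lung does not.
4. Verify that relationship using kidneys from non-null littermates. Rescued kidneys are enriched for donor cells and would distort the check.
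5. Plot kidneys per embryo against tail GFP, keeping genotypes apart. Take the threshold as the interval between the lowest null value with a kidney and the highest null value without one. Repeat this for each cell line, since the guide figures are thinly supported.
6. Give the fraction of live null chimeras with kidneys on either side of the threshold. A pooled rate largely reflects how well the cells incorporated. Mark a kidneyless batch inconclusive if no null attained about 30–40%.
7. Test origin by species-specific RT-qPCR, normalising mouse transcripts to mouse Gapdh, because the stereoscope misses unlabelled cells. Mouse Six2 and Ret should be low against non-null chimeras, with mouse Foxd1 retained in the mixed stroma.
8. Keep the remaining kidneys on filters in DMEM with 10% serum for five to seven days, and stain for WT1, PAX2 and LTL. Culture lets the organ develop beyond the embryo's likely lifespan, although it cannot establish renal function.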